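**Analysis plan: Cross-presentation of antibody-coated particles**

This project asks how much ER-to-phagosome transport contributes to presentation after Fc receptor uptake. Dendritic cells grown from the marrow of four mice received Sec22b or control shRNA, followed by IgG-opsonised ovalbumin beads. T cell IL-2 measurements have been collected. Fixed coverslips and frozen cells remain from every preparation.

Sec22b knockdown can remove nearly all IRAP/syntaxin 6 storage endosomes while sparing ER and lysosome markers. Because lacking IRAP (insulin-regulated aminopeptidase) itself accelerates phagosome maturation and impairs cross-presentation, IL-2 alone cannot measure the ER contribution.

Our primary analysis will therefore relate mean IRAP and syntaxin 6 intensities to residual Sec22b per cell, within each preparation. We will use identically acquired, unsaturated confocal stacks of at least ten planes, with LAMP1 as the control. Strong positive correlations, with signals below control levels, will indicate depletion. Syntaxin 6 density outside versus inside the GM130 region will assess redistribution.

Depletion will trigger flow cytometry of isolated phagosomes for LAMP1, Rab7 and ovalbumin after a 20-minute pulse and a zero- or 40-minute chase. Phagosomal calnexin will report ER delivery separately.

Evidence for this confounder comes from one hairpin of doubtful specificity, so we will test whether resistant Sec22b restores endosomes and presentation. We will report depletion as a possible cause only, and consider it unlikely if both markers are preserved.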